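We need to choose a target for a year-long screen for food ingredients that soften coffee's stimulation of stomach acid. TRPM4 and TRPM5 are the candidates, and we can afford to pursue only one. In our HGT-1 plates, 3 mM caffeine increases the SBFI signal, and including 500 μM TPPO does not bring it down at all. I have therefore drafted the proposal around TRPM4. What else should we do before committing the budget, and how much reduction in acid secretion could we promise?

Keep TRPM5 on the shortlist until you have silenced it. In HGT-1 cells, 500 μM TPPO generates an SBFI rise comparable to that from 3 mM caffeine, and combining them approximately doubles the response. Nevertheless, most of caffeine's signal disappears when TRPM5 is knocked down. Your choice currently rests on a test that can miss a real contributor.

The other familiar blockers will not settle it. Nicotine reduces resting sodium as well as the response, and 9-phenanthrol overlaps SBFI's spectrum and washes out incompletely. Base the decision on the following work.

1. Silence TRPM4 and TRPM5 in separate cultures, with mock and non-targeting controls. Check by qPCR, where a transcript reduction of roughly 40–70% can be enough.
2. Treat every group with vehicle and with 3 mM caffeine. The rise is only a few percent, so use six wells per condition and at least four independent experiments.
3. Read every five minutes, exciting at 340 and 380 nm and collecting at 500 nm. Use the ratio, R, at 30 minutes.
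4. Calculate each response as R(caffeine)/R(vehicle) − 1, then calculate inhibition as 1 − response(knockdown)/response(control). Retain any channel whose loss reproducibly reduces the response. Both may qualify.
5. Verify that the rise vanishes in sodium-free buffer and that histamine does not produce it. Confirm the sodium gain by elemental mass spectrometry if you can.
6. Measure caffeine-evoked proton secretion in the same groups, and use that outcome to choose between the targets.

Promise no figure until the last step is done. Knockdown can remove half or more of the sodium response while trimming secretion by only about a tenth to a third.

The warning about TPPO is narrow, covering one high dose in one line with a sodium readout. TRPM5 blockers can still reduce proton secretion, so include blocker-only wells if you use one as a screening reference.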